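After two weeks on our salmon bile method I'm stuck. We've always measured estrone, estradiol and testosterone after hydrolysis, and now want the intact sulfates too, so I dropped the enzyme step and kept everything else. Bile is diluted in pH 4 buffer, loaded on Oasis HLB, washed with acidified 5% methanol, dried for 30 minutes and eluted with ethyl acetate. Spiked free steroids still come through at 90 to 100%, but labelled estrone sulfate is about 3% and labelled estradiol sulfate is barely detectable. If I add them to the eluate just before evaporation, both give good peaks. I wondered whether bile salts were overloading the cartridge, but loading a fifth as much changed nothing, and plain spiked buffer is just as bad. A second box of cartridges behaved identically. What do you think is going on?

The sulfates are almost certainly still on the cartridge. They stay charged at pH 4, and although HLB retains them, ethyl acetate elutes them poorly. Your checks already exclude overload, suppression and evaporation loss.

1. Extract spiked buffer, saving the load and wash.
2. Elute with ethyl acetate, then separately with methanol (2 × 2 mL for 60 mg), and analyse every fraction. I expect the sulfates in the methanol.
3. If recovery is incomplete, use 2% ammonium hydroxide in methanol.

Methanol alone should recover both classes, but brings more bile salts, so recheck suppression in bile. Sequential elution keeps your free steroid fraction cleaner. If the sulfates turn up in the load or wash, switch to Oasis WAX, eluting free steroids with methanol and sulfates with ammoniated methanol.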